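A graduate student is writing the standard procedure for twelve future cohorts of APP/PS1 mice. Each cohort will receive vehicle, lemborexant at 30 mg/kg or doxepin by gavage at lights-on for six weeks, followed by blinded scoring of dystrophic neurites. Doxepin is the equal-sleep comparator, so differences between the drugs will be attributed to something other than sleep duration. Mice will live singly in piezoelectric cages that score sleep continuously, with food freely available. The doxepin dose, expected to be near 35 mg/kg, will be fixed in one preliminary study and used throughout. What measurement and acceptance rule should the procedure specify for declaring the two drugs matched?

Our two drug groups will share a genotype, single housing, daily gavage and free food, so those conditions shouldn't separate them. They also share a sensor, which is less reassuring. A piezoelectric floor infers sleep from stillness and regular breathing. Doxepin near 35 mg/kg acts on muscarinic and adrenergic signaling as well as histamine, and could change breathing or leave a mouse motionless but awake. Lemborexant needn't produce the same scoring error.

If we adjust doxepin until the piezo totals agree, we build any such error into the dose. All twelve cohorts would then appear matched on the instrument that caused the mismatch, and neither vehicle controls nor blinded histology would reveal it. We need EEG with EMG to distinguish sleep from sedation. Implants could disturb cortical pathology, but that doesn't matter if only the preliminary animals carry them.

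The groups could also diverge with time. Equal sleep just after lights-on may conceal different carryover into the dark phase, so we should count whole days. Tolerance may develop unequally, so the comparison has to span six weeks. REM proportions will probably differ too, but our claim concerns duration, and one adjustable dose couldn't match every stage anyway.

Finally, a nonsignificant difference would reward a small, noisy study. We need an equivalence margin well below the sleep gained over vehicle, and enough mice to meet it.

Specify EEG/EMG-scored total sleep per 24 hours, recorded weekly through six weeks of dosing in separate APP/PS1 mice of the cohorts' age and sex. Declare a match only if both drugs increase sleep over vehicle and the 90% confidence interval for their six-week mean difference lies within plus or minus one-third of lemborexant's gain. That margin is a judgment. Piezo bias is unproven here, but too plausible to let it set the dose.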